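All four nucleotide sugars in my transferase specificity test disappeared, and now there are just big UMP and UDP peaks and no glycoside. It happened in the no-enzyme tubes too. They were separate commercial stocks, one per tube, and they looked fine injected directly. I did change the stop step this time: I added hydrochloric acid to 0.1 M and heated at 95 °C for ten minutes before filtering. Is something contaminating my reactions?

It's almost certainly your new stop step, rather than contamination. The bond between the sugar and its phosphate is very acid labile, and 0.1 M HCl at 95 °C for ten minutes is essentially the standard way to cleave it. That releases free sugar and UDP, some of which hydrolyses further to UMP.

To confirm, put one donor in water and give half the acid and heat. Only that half should lose its peak. If so, repeat the assay with a gentler stop:

- My choice would be two volumes of ice-cold acetonitrile or methanol, ten minutes on ice, then a hard spin. Dilute or evaporate the solvent without heat if it distorts early peaks.
- A prerinsed 10 kDa spin filter at 4 °C avoids solvent, but the reaction continues during the spin.
- Excess EDTA works if the enzyme is metal dependent.

Don't score any donor as negative from this run. Complete loss in the controls leaves donor consumption uninformative, and the acid may also have hydrolysed any glycoside formed. Include a known good donor next time, and keep stopped samples near neutral and frozen.

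If the no-enzyme tubes still lose donor, leave out buffer components one at a time, starting with any manganese, which promotes UDP-sugar breakdown, especially above about pH 7.5.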